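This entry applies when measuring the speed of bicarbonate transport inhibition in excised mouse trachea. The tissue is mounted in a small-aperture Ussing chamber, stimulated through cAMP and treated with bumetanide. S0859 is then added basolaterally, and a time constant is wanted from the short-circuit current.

Check for an opposing early rise before fitting. In human bronchial cultures, S0859 evokes one that withstands CFTR block and is sensitive to CaCCinh-A01, possibly reflecting calcium-activated chloride channels.

Compare S0859 with vehicle in CFTR-blocked tracheas, and start fitting after any transient finishes. Use CaCCinh-A01 only if it removes the transient and spares stimulated current. In mouse trachea it can block the cAMP response, and a transient persists at 30 µM. Never subtract a control that settles below baseline, as this discards real inhibition. If the transient spans most of the decline, report plateau inhibition.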